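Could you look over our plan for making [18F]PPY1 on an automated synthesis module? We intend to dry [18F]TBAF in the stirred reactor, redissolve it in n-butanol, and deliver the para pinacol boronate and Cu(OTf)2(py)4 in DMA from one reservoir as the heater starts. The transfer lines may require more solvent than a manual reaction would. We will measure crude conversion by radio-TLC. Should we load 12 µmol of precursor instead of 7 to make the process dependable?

Give the copper its own reservoir, and program 5 minutes of room-temperature stirring with the fluoride before the boronate valve opens. For this precursor in 600 µL of 1:2 n-butanol:DMA, that sequence approximately doubles conversion at 7 µmol and outperforms 12 µmol added without the pause. A shared reservoir rules the step out.

Dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate, bring the reactor to room temperature, and deliver 200 µL of n-butanol. Follow with 4.9 mg of copper complex in 100 µL of DMA and run the timed stir. Then transfer 7 µmol of boronate in 300 µL of DMA, stir for 10 minutes at 110 °C, cool, and add 1 mL of water.

If your lines need more liquid, preserve the 1:2 ratio. The size of the benefit is unproven at other volumes, so check it on the module with two runs that include the pause and two that omit it, matching fluoride batch, stocks, volumes and heating. Build your first sequence around two DMA reservoirs and 7 µmol.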